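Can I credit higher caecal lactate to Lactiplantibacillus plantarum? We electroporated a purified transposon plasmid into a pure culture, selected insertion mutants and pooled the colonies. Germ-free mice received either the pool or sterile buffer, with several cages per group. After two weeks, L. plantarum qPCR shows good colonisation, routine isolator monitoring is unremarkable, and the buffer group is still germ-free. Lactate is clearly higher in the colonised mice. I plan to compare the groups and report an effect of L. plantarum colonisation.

Yes, that is the right analysis and a reasonable reading.

Pooled libraries can mislead when they are made by conjugation. The live E. coli donor usually resists the transposon's antibiotic and can survive on plates lacking the diaminopimelic acid it needs. It may then be harvested with the mutants, settle in germ-free mice and alter lactate, all unseen by a qPCR for the intended species. With such a library, you would test both inoculum and animals for the donor first.

You introduced purified DNA by electroporation, however. There was never a live donor in the preparation, even if the plasmid was originally extracted from E. coli, so no donor testing is needed.

Go ahead and compare lactate per gram of caecal contents, using cage means or a model with cage as a random effect. Report the difference with its confidence interval, alongside the colonisation and sterility results. Describe it as an effect of colonisation with the L. plantarum pool, bearing in mind that concentration alone does not tell you whether the bacteria or the host made the extra lactate.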